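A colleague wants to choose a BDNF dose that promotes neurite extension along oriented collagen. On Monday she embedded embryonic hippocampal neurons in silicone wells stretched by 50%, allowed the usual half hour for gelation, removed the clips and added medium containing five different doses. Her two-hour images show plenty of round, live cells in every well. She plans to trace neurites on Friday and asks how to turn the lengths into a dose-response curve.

These gels are unlikely to support a meaningful curve, because the clips came off after gelation. Compressing set collagen can kill the majority of neurons over three days, despite their round shape and healthy early appearance. By Friday, poor outgrowth could be mistaken for a weak BDNF response, and any lengths would describe a few selected survivors.

She should start again and remove the clips when fibrils are just emerging, about five minutes after loading the cold mixture at room temperature. A trial with labelled collagen will identify the earliest time that aligns well. The gels then need 30 minutes at 37 °C before dosing. Released this way, the same stretch orients the matrix and leaves the neurons viable.

Since the safe window has no established end, she should compare untreated gels with unstretched controls on day 3 by live/dead staining and a metabolic assay. She should also confirm that fibrils run perpendicular to the stretch. Once both checks pass, she can fit mean neurite length against log dose, treating each gel as one observation and repeating across dissections.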